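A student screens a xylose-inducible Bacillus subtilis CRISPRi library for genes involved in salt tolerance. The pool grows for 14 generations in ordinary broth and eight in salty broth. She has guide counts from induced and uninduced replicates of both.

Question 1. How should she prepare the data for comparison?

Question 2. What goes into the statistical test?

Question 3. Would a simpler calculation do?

Answer 1. Align strain doublings across all induced samples using cyclic LOESS, provided most guides act similarly in both broths. Doublings equal m + log2((x + 0.5)/b), for m culture generations and induced and mean uninduced counts per million x and b.

Answer 2. The salt-by-induction test takes reconstructed counts, b × 2^(aligned doublings − m), rescaled to original totals and rounded, alongside unchanged uninduced counts.

Answer 3. Dividing by generations works only if log2 fold changes plot linearly with slope 14/8. When depletion saturates, division exaggerates costs in the shorter screen, mimicking salt sensitivity.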